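When does less staining not mean less protein? Take human T cells growing in culture. Their surface staining for the receptor TIM-3 can drop while the total climbs, because older cells keep much of it indoors, and antibodies don't cross an intact membrane.

Or take rat brain, where vessels with the thickest covering of astrocyte processes often show little collagen IV staining. Possibly the covering keeps antibody out, though that's untested. Either way, you mustn't equate unstained with absent when something lies in between.

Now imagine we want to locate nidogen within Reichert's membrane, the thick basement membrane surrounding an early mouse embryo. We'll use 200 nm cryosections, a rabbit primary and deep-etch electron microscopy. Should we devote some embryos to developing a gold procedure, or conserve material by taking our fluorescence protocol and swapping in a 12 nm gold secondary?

Look at what lies between probe and target. We'd be asking something much bigger to cross a close mesh, and whatever it misses will read as empty space. The matrix is our cell membrane or astrocyte covering, so we might wrongly declare its interior poor in nidogen. And while detergent opens a T cell, this barrier isn't made of lipid.

I'd spend the embryos. In the kidney's filtration matrix, a gold secondary can give hardly any label where fluorescence is strong, probably from restricted entry, and adding a middle layer helps. We need to check that here. So apply the primary, then an unconjugated goat anti-rabbit bridge for two to three hours, then gold anti-goat at 1:15 for two hours. Keep goat serum out, and compare counts with two-layer, no-primary and no-bridge sections.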